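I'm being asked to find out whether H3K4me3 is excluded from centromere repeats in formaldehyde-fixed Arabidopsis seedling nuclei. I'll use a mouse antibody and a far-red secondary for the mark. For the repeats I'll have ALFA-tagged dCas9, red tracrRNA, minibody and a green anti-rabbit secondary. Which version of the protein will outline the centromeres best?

My instinct would be a short array with generous linkers, but that puts effort in the wrong place. GGGGS spacing brings no detectable gain to six N-terminal tags, whereas relative signal keeps rising nearly proportionally from three tags to twelve. I want six on each terminus, with linkers left in, for about twice the signal of three on each. I won't jump to twelve on each, which looks worse, if only by eye and with the cause unresolved.

I'll check 3+3 and 6+6 on a gel, match their molarity and photograph them at the same settings, along with a slide lacking guide.

Is 6+6 sure to work? The gain is established for exactly this target, material and detection, so I expect it. It isn't guaranteed for my own protein batch alongside a histone stain, and a better green-to-red ratio could merely mean less red. I need green, red and background as separate numbers.

If red loss explains the improvement, I'll re-purify or take 3+3. If green doubles, or nearly so, with the others steady, I'll stain the series with 6+6.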